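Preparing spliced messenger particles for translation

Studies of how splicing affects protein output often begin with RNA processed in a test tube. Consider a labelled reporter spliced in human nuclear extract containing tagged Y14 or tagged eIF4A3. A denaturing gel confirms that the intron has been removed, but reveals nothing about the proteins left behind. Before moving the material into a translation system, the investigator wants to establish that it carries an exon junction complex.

An eIF4A3–MAGOH–Y14 complex clamped on RNA tolerates 1% Empigen BB without crosslinking, whereas eIF4A3's looser attachment to splicing machinery does not. Consequently, even Y14, an indirect RNA binder, recovers spliced mRNA in this detergent. Gentle immunoprecipitation alone can confuse recruitment with deposition.

Immunoprecipitate matched aliquots with and without Empigen, maintaining it through binding and every wash. Resistant recovery by both baits, above tag-only and intronless controls, indicates stable assembly, though not direct RNA contact. The evidence covers one substrate family, so compare the aliquots to determine each new reporter's yield.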